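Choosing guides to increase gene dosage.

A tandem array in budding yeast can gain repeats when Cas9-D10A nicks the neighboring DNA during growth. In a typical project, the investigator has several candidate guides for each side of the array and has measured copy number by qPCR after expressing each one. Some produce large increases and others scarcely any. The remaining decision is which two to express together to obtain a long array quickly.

Combine a strong guide on one flank with a moderate or weak guide on the other. Two strong nicks can be less than additive or fail entirely, whereas a guide with negligible solo activity can multiply its partner's effect. Judge strength by solo copies gained per generation at the target's final position. Begin with a partner having roughly a third to half of the strong guide's rate, and try a weak one as well. Evidence is limited and the best ratio is unknown, so compare the pairs and retain whichever adds the most copies per generation.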